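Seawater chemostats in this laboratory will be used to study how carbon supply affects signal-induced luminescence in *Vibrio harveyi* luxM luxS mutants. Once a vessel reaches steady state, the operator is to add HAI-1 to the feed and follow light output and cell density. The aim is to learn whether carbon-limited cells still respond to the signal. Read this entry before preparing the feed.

A dim vessel could be logged as unable to sense HAI-1 when its cells sense it well. In mid-exponential AB cultures, at least one such mutant emits a thousandfold or so less light with HAI-1 than with AI-2, while HAI-1 about doubles its emission at low AI-2. Reports from different groups conflict, and seawater chemostats may behave differently again, so test each steady state.

1. Hold dilution rate, temperature and aeration constant, because growth and oxygen affect light.
2. Sample three independent vessels and split each sample four ways, so that treatments share a history.
3. Add vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 or both as starting doses. The pair can uncover a response missed with HAI-1 alone.
4. Aerate equally and measure light per OD600 after an identical interval, since withdrawn cells drift from steady state.
5. If HAI-1 changes nothing, assay it with an HAI-1 reporter to separate bad stock from unresponsive cells.
6. If it works alone, dose as planned. If it only enhances AI-2, feed low AI-2 throughout and measure the rise on adding HAI-1.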